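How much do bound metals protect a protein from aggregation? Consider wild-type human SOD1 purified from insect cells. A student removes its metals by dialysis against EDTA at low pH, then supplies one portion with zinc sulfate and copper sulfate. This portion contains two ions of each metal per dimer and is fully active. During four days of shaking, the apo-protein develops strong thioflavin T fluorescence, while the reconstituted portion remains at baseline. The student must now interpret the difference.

The two samples may differ in more than metal. Copper catalyzes cysteine oxidation, sometimes irreversibly, and neither elemental analysis nor activity reveals it. Two further kinds of evidence are required.

The first is a thiol count. Treat apo, reconstituted and as-isolated protein, each at 0.5 mg/ml, with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS (pH 7, 37 °C, three hours). On SDS-PAGE, every attached PEG shifts the band upward. Buried cysteines may label incompletely, so the as-isolated lane sets the standard. Investigate losses by intact mass (+32 or +48 Da) and by relabeling after reduction and desalting.

The second is a control that bypasses or reverses reconstitution. Test the reconstituted sample where cell-metalated SOD1 does aggregate, such as pH 3 with 1 M guanidine, shaken with a Teflon bead at 37 °C. Then remove its metals again and retest.

Preserved thiols and restored aggregation justify crediting the metals. Failing that, compare as-isolated with apo-protein and report measured occupancy. Metals probably do protect, and oxidation is not proven to cause the block, but reconstitution can make partial protection look complete.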